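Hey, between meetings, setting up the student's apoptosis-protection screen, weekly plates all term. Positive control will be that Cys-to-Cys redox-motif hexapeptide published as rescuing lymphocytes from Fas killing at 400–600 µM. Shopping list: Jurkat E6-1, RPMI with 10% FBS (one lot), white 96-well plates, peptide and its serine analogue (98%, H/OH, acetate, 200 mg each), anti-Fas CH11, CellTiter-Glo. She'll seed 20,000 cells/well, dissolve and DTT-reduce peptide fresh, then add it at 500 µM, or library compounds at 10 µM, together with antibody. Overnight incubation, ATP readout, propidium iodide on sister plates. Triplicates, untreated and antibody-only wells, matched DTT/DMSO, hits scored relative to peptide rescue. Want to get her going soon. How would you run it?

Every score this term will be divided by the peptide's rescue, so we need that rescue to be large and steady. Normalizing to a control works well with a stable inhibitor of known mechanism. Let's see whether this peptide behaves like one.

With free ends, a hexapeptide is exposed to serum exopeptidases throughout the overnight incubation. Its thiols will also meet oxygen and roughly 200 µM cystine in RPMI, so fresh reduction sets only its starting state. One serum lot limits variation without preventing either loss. Oxidation, though, would occur in any culture where this peptide works. What have we assumed matches the published conditions without checking? We have matched sequence and dose, but H/OH is simply the supplier's default, and a sequence printed in a paper may stand for a capped peptide. Here the cysteines are the end residues, so free ends change the charge right beside the groups that do the work. We may be buying a compound with different redox behaviour.

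That is as far as principles take us. Testing in cells has indicated that the outcome can reverse: the acetylated, amidated form protects lymphocytes, whereas the free-ended form can badly damage them. This rests on sparse evidence and has no established mechanism, but at 500 µM we risk a positive control that adds to the killing. Neither the serine analogue nor matched DTT would reveal that, whereas wells with peptide and no antibody would.

Let's order both the peptide and its analogue N-acetylated and C-amidated, after reading the termini in the original methods. This also limits exopeptidase attack. On the first plate, we should include reduced peptide alone at 500 µM, and begin scoring compounds once those wells stay at about 90% of untreated viability and the antibody wells show clear peptide rescue.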